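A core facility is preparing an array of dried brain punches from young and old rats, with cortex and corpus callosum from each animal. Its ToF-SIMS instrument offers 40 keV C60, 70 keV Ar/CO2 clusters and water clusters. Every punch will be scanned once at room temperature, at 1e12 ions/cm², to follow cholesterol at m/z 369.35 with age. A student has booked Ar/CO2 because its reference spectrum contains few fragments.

**1. What might a quick run with this booking get wrong?**

It could suggest that cortex holds almost no cholesterol at either age. Cholesterol is present throughout the brain, but Ar/CO2 can barely register it in grey matter.

**2. Why might C60 give more counts despite breaking more molecules?**

Counts also depend on how much material each impact ejects and ionises. Under these conditions, expect 40 keV C60 to beat Ar/CO2 at m/z 369.35. Greater sputtering is a plausible but unproven explanation. The ranking does not carry over to negative mode, where water is best.

**3. How should the student choose a beam for the array?**

She should begin with water clusters, which reveal both tissue types. C60 performs differently between laboratories and can also nearly miss grey matter. Because the evidence is limited, she should try the beams on spare punches at equal dose, average about five areas per tissue type, and compare yield = counts / (dose × area). For relative abundance, water is preferable because it seems less affected by the surrounding matrix.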